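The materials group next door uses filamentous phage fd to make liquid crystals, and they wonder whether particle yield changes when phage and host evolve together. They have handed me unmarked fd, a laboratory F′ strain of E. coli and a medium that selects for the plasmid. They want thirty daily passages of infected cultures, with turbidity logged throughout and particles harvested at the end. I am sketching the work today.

My first concern is having anything left to harvest. Like M13, fd replicates without integrating, so I expect that output can fall and phage-free daughters can appear. Plasmid selection will not prevent that, and turbidity will not reveal it.

Adding about 1% uninfected ancestor at each transfer can maintain M13, probably through new infections. That figure is not a known optimum, so for fd I will pilot 0%, 0.1%, 1% and 10%, and take the lowest that retains phage. The fraction is A/(A + E), where A counts added ancestral cells and E counts transferred cells, each as volume times density. The ancestor must come fresh from frozen stock each day, and uninfected controls need the same dose.

Every five passages and at harvest, I will spot 2 µl of each culture's filtrate on a 0.7% agar overlay seeded with ancestor, and run PCR on cultures that test negative. Spots only establish production, so comparing yields will require titers. I will also tell the group that any supplement adds gene flow and horizontal transmission.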